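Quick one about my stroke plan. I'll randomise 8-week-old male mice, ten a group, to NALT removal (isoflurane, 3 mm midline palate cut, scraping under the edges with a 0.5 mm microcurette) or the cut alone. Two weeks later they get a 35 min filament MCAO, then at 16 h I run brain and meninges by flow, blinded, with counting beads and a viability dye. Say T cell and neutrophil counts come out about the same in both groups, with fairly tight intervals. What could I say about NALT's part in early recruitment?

Let's start with what could make a null result empty: we scrape blind through a small cut, so we might leave enough NALT that our ablated mice are effectively shams.

What does this operation rely on? It is a mouse technique, and it needs the target to be small, compact, predictably placed and reachable from the mouth. Diffuse tissue, like that scattered through the human nasal mucosa, would defeat it. In young adult mice, though, NALT is a pair of strips a few millimetres long on the nasal side of the palate, flanking the midline. Our 3 mm cut and 0.5 mm curette suit that anatomy, and an organised lymphoid structure is unlikely to rebuild in two weeks.

How much would we have to miss? As a rough illustration, suppose NALT supplied half the recruited cells, in proportion to its mass. Leaving a fifth behind would still lower counts by 40%, which tight intervals would reveal. To hide that effect, we'd have to miss most of the tissue in most mice, or a remnant would have to do the whole job. Neither seems likely. Since we'll have the heads anyway, nasal sections can document the removal.

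Could other tissues cover for the loss during those two weeks? Possibly, so our claim should be about whether NALT is needed. But we hardly need compensation to explain a null, because early neutrophils come from blood and marrow, and NALT holds a tiny share of the body's T cells.

So we can take the result at face value: NALT is not required for bulk T cell or neutrophil accumulation in brain and meninges 16 h after a 35 min MCAO in young male mice. We'd give the intervals as the limit on any effect, and leave later T cell infiltration and antigen-specific responses open.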